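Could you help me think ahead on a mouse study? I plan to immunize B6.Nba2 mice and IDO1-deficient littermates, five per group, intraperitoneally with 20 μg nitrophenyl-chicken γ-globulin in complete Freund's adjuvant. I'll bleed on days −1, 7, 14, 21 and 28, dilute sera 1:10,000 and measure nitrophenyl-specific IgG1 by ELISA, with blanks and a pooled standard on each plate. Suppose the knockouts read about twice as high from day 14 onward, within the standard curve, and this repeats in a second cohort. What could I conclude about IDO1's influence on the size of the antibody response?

Let's start with what else could double the signal. B6.Nba2 mice are prone to polyclonal B-cell activation, so we might worry that the knockouts simply carry more sticky IgG1. To explain the result, that background would have to rival the specific response at 1:10,000. After a strong immunogen in complete Freund's adjuvant, that is unlikely, and our day −1 bleed will show any pre-existing difference. We should coat with nitrophenyl on an unrelated carrier such as BSA, so that anti-carrier antibodies don't count.

Next, we can ask whether we are seeing more antibody or tighter binding, since an ELISA responds to both. On a densely haptenated coat, even modest-affinity IgG1 binds with both arms, so affinity alone is unlikely to produce a sustained doubling. A sparsely haptenated coat would be a useful addition if we wanted to study affinity maturation separately. Because our readings fall within the pooled standard curve, we can convert them to relative units and quote the fold change from those.

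With littermate controls and a second cohort agreeing, we can conclude that IDO1 normally restrains the nitrophenyl-specific IgG1 response in B6.Nba2 mice under this immunization, and that losing it roughly doubles serum levels from day 14 through day 28. We wouldn't yet know which cells are responsible, whether tryptophan breakdown is the mechanism, or whether other isotypes and adjuvants behave similarly, but those questions extend the finding without weakening it.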